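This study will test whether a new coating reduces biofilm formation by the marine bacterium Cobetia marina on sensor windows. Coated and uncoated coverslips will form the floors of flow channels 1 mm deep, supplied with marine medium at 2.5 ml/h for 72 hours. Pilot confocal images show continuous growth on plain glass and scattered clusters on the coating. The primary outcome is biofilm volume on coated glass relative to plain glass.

Biovolume will be measured after a flush, because the feed rate can leave unattached clusters in place and make an effective coating look mediocre. Spare uncoated channels will establish a higher flow and duration that remove drifting cells while preserving established biofilm. Every channel will receive that same flush, followed by SYTO 9 and propidium iodide staining. Only retained, membrane-intact biomass will enter the primary outcome. Because no standard flush exists and fragile biofilm may also detach, we will report matched transmitted-light images from before and after, with the flow in ml/h.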